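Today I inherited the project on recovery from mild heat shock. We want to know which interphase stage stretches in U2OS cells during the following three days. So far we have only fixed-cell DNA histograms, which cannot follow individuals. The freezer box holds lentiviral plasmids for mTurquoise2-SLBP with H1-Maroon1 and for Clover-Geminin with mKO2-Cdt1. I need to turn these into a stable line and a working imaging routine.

Most people would package both plasmids untouched and sort on Maroon, the one color that never switches off. But stable lentiviral H1-Maroon1 can reduce U2OS proliferation, so even my unheated controls might run slow. I do not need to see chromosomes condense, and three colors will give me G1, S and G2.

First, then, the histone comes out. I will confirm the sites on the map, digest the SLBP plasmid with EcoRI, recover the backbone from a gel, close it and sequence the junction.

That leaves no constant color to select on. I will put SV40-driven cassettes into the MluI sites, neomycin resistance for SLBP and hygromycin resistance for Geminin/Cdt1. After packaging separately and transducing with both, I will select for four to seven days, with kill curves refining starting doses of 200 µg/mL G418 and 150 µg/mL hygromycin.

The sort needs asynchronous cells split at least 48 hours earlier. On a Geminin versus SLBP plot colored by Cdt1, I will follow the cycling path from G1 (low Geminin, moderate SLBP, modest Cdt1) through intermediate Geminin in S to maximal Geminin in G2, with SLBP dropping toward mitosis.

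I must resist the Geminin-low cells with the strongest Cdt1 and SLBP. They look like excellent expressers, but many divide late or never, which I could mistake for heat damage. I will find that boundary in a parallel stained culture, looking for low Ki67, high p21 and large nuclei.

I will freeze vials early and switch to thawed, re-sorted cells within a month. For analysis, I will segment on the three channels merged, subtract background from a ring around each nucleus, and inspect divisions, where nuclei can be missed.

The case against the histone is narrow and its mechanism unsettled. Before heating anything, I will compare growth with the parent line, check my gates against DNA content and film a full three-day pilot.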